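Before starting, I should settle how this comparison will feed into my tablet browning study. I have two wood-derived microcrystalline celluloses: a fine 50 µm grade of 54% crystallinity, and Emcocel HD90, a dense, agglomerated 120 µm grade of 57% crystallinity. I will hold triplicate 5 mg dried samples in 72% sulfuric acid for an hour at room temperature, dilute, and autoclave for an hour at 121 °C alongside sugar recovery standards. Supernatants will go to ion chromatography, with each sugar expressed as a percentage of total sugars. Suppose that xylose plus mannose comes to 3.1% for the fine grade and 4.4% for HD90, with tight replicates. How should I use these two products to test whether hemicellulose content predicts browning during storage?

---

Your comparison depends on whether 3.1% and 4.4% describe the powders or only the portions that dissolved. In the concentrated acid, the fine grade should wet and swell quickly. Dense HD90 agglomerates may form a gelatinous skin and keep unswollen cores after an hour at room temperature. Once you dilute, the autoclave step will hydrolyse dissolved chains and accessible hemicellulose, but do little to the remaining crystalline cellulose. That residue is then left behind when you take the supernatant.

You would lose mainly glucose, which dominates your denominator. If both powders really contained 3.1%, recovering only about 70% of the glucose from HD90 would give roughly 4.4%. This is a risk, not an established loss, but it could account for the whole difference.

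Similar crystallinity does not exclude it, because that says little about acid penetration into particles. Tight replicates would also accompany a reproducible shortfall. Your recovery standards do correct for sugar destruction, so I would set that concern aside, but they start as free sugars and cannot reveal undissolved cellulose. Drying and weighing errors cancel in your percentages.

I would therefore grind a portion of HD90 to a fine powder and run it beside both intact products, expressing each sugar as anhydrosugar per dry mass weighed in. Totals should approach the full sample mass. If grinding raises glucose while xylose and mannose per milligram barely move, the gap was at least partly analytical. If recovery is nearly complete throughout and the gap persists, you can trust it.

Even a real gap would reach your tablets together with differences in particle size, density and manufacturing history, which could affect porosity, moisture and measured colour. Two products cannot separate those from hemicellulose. For the browning test, use one grade as a common base and add graded amounts of xylan and mannan, keeping compaction and storage identical, although added polymer only approximates the native material. Treat the two commercial products as a check on that trend, and do not label them high and low until the mass balance closes.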